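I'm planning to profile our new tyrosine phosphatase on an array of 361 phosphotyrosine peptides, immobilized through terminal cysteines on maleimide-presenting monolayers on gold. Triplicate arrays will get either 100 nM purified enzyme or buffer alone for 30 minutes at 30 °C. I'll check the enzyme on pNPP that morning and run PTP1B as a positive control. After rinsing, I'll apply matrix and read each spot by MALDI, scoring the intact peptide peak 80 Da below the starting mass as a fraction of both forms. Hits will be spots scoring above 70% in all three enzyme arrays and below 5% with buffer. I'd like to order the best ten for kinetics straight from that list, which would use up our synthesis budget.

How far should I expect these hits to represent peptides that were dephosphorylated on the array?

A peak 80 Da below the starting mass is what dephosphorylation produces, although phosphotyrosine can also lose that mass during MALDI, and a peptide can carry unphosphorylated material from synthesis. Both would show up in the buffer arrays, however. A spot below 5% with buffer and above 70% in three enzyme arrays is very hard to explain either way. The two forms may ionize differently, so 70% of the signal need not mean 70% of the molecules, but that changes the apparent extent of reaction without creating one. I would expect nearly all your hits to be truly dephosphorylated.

Could the enzyme create a hit merely by sticking to a spot? That would be a real concern if you scored loss of antibody staining, because bound protein could hide a phosphate that was still there. Your score, however, requires the appearance of the intact peptide at its dephosphorylated mass. Retained protein might weaken the spectrum, but binding would not produce that peak, and a contaminating protease would generally give different masses. You are observing the product itself against a buffer baseline.

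Several good substrates may approach completion within 30 minutes, and tethered peptides can react differently from free ones, so their order may change in solution. Your ten need not be the very fastest on the array to be worth making. They need to be real substrates, and the kinetics will then measure how they compare.

Provided the pNPP and PTP1B controls behave, I would treat the hits as dephosphorylated with high confidence and order the best ten straight from the list.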